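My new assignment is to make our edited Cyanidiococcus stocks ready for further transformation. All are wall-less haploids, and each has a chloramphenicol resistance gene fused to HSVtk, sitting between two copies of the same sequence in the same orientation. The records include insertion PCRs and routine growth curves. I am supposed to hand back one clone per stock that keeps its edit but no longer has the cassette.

Such clones arise when the two repeats happen to recombine and drop the DNA between them. That is uncommon, so I will find them easily only if the remaining population dies. Ganciclovir would achieve that in Galdieria, but in this genus it merely slows carriers a little. I need 5-fluoro-2′-deoxyuridine, or 5-FdU, whose phosphorylated product shuts down thymidylate synthase.

I will put each stock into acidic liquid medium with 5-FdU at 10 µg/mL and no chloramphenicol. Wild type gets the same treatment, and every culture gets a drug-free twin. The evidence for this dose covers only one haploid background, so any unfamiliar stock also gets a twofold dilution series spanning it.

Two dates go in my calendar. At seven days I want to see widespread death in the treated stocks, with wild type surviving. At roughly twenty-one days I expect regrowth, so I will label the flasks "do not discard".

Survival could also reflect mutated HSVtk. I will hand over only isolated clones that are chloramphenicol-sensitive and show excision with both flanking and cassette primers.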